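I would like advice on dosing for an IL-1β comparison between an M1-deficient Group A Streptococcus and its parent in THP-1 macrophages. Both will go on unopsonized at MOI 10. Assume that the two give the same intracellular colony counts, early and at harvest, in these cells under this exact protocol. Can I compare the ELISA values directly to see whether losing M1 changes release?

Yes, you can. Trouble arises when the same inoculum produces different loads. THP-1 cells ingest one streptolysin O mutant in excess, for example, and opsonizing it adds to that excess while bringing its low IL-1β nearer to wild type. Such cases call for loads and release with and without serum, then load matching or a confirmed entry block in both strains before uptake is blamed.

Your strains already agree in load and survival under the conditions you will use. Keep MOI 10, and report the ELISA comparison as made at comparable load.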